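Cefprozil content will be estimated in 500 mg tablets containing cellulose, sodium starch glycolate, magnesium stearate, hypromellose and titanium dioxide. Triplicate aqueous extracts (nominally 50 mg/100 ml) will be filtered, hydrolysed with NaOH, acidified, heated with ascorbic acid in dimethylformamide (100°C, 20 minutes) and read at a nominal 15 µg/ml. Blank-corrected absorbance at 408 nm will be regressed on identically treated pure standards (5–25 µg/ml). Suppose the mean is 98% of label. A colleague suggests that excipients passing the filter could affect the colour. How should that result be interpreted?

What do my extracts contain that the standards lack? A reagent blank will not cancel an excipient effect, so I need to consider what passes the filter. Cellulose, magnesium stearate and titanium dioxide are essentially insoluble, and sodium starch glycolate mostly swells and is retained. That leaves some hypromellose and perhaps a few fine particles.

Titanium dioxide fines could scatter at 408 nm. However, a rough allowance of 5 mg per tablet gives only 0.15 µg/ml at the final dilution even if all of it passed through, and filtration should remove most of that.

Could hypromellose or soluble starch alter the colour during hydrolysis and heating? Allowing roughly 20 mg per tablet gives 0.6 µg/ml against 15 µg/ml of drug. Neither absorbs appreciably at 408 nm or supplies an amine to form colour with ascorbic acid. Shifting the result by even a few percent would require them to produce colour about as effectively as cefprozil, weight for weight, which I find implausible.

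I would take the result at face value: about 490 mg of cefprozil per tablet, consistent with the label. These excipients are unlikely to bias it materially, and the 2% shortfall is not evidence of interference.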